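How can a strong response give a weak reading? In a bacterial biofilm assay, growth on the well bottom may increase sharply, but its stain gets dissolved along with that of a thick ring higher up, and the sum hardly moves.

Likewise, salt may nearly double a compound in early melon sprouts while scarcely affecting it in those ready a week later. Grinding both harvests together flattens the rise. Each measurement blends responders with bystanders.

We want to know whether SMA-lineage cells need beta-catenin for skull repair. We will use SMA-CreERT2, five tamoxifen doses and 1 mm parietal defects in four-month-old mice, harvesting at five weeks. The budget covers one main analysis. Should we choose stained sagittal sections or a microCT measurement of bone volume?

Ask which option would mix affected and unaffected material.

- **Responders:** The bottom film and early sprouts match outer-surface and leading-edge bone, where this driver recombines.
- **Bystanders:** The ring and late sprouts match dural bone, which it mostly misses.
- **Blending:** Dissolving or grinding matches reporting one volume.

Because dural bone makes up roughly 60% of the repair, pooled microCT could make a real requirement look absent. Choose sections. Cut through the center, include 0.5 mm of flanking bone, and distinguish new bone from old by the cement line. Record the three sites separately, and prespecify the outer and edge areas as primary once injured reporters confirm labeling under your dosing.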